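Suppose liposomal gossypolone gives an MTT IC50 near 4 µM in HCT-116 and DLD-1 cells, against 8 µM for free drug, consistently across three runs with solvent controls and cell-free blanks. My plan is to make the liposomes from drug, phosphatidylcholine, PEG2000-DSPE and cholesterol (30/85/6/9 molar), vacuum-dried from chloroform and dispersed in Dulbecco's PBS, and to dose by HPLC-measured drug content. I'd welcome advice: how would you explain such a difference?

I'll start with what each ingredient does to a hydrophobic, polyphenolic quinone bearing reactive aldehydes. Amines could trap it as Schiff bases, but phosphatidylcholine has a quaternary nitrogen, and the nitrogen of ordinary methoxy-PEG-DSPE is already tied up in the linkage. Cholesterol and PBS supply no amines either. Any calcium or magnesium in the PBS might associate with the phenols, but should not create a more potent drug. Chloroform should leave under thorough vacuum drying, and dosing by HPLC corrects for drug lost to the glass or during dispersion.

Could the carrier itself be toxic? At 4 µM drug, I get about 13 µM total lipid, including 0.8 µM PEG-DSPE, assuming the starting ratio holds. It would need to supply roughly half the effect, and these lipids are usually tolerated at much higher concentrations. Even poor drug incorporation would leave a good margin.

Then I wonder about the MTT. A redox-active drug can reduce the dye, and lipid can alter how formazan is deposited. The cell-free blanks cover direct chemistry, while so little lipid is unlikely to shift the cellular signal enough to halve the IC50.

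The free drug has the rougher journey. Diluted from solvent into medium, it can aggregate, stick to plastic and, assuming serum is present, bind albumin and react with its lysines. Losing half its availability this way is entirely plausible. A bilayer keeps it dispersed and partly sheltered, then passes it to cells by membrane exchange or endocytosis.

I would therefore read this as a real, modest gain in delivery, with more active gossypolone reaching the cells per dose and no need to invoke a new mechanism. Measuring cell-associated drug at equal doses would test that explanation, and matched empty liposomes would confirm that the carrier contributes little.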